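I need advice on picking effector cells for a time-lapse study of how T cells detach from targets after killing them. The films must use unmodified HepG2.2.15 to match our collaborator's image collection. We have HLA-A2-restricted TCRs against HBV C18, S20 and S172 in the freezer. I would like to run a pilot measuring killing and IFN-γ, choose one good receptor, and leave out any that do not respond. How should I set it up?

Your selection rule is sound. A miss on HepG2.2.15 misleads when it is taken as a verdict on a receptor's antiviral activity in general. Some S172 TCRs are silent on that line, and in at least one case the same receptor kills infected HLA-A2-expressing HepaRG. Someone choosing therapeutic candidates should therefore try an unrelated target before discarding one.

Your films, however, have to use unmodified HepG2.2.15. Activity on that exact line is what you need, and a response on other cells would not change your choice. Run the pilot as follows.

1. Transduce CD8 cells from one donor with each TCR, and keep a mock-transduced portion. CD8 cells are the sensible choice because some C18 and S20 receptors recognize this line only in that subset.

2. Check viability and surface TCR expression, then adjust the preparations to equal numbers of receptor-positive cells.

3. Seed the HepG2.2.15 stock you will film, using the medium, coating and density planned for imaging. Seed parental HepG2 as the usual specificity control.

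4. Add T cells at several effector-to-target ratios in replicate wells, without added peptide. Include targets alone and fully lysed targets to define the range of the killing assay.

5. Measure killing over the intended filming period, and collect supernatant for IFN-γ. Give killing priority, since that is the event you need to capture.

6. Repeat the best candidates with another donor under the microscope, using a ratio low enough to follow individual contacts.

Expect to find suitable effectors among the C18 and S20 receptors, as CD8 cells against both epitopes kill this line. Label any nonresponder as inactive on HepG2.2.15 under these conditions and return it to the freezer. Make your films with the receptor that kills most consistently while sparing parental HepG2.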